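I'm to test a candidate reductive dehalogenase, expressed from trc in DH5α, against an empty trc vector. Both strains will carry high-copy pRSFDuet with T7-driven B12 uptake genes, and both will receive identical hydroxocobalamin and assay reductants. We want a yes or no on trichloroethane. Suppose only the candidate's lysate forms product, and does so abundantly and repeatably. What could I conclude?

Chemical dechlorination by the reagents would show in the control too, so that isn't a concern.

I do have a supposedly idle component present in many copies, where slight activity can add up. It reminds me of reaching experiments, in which people told to stop aiming probably still aim a little, inflating apparent unconscious learning. This helper can roughly double activity without T7 polymerase, possibly through background transcription.

That would mislead me if I claimed that native uptake sufficed. But I'm only asking whether the candidate can transform this substrate, and better cofactor supply merely helps it do so. I'll keep trc, DH5α and the helper as planned, and read that result as a yes.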